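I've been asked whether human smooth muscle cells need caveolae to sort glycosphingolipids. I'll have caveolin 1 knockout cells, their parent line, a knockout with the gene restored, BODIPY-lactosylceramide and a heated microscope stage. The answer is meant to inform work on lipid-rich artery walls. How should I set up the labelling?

Off-target editing is the obvious worry, but the restored line covers that.

What concerns me is that I must choose one laboratory condition to represent a much harsher setting. Gentle conditions can make a necessary part look optional. Seedlings mildly short of auxin seem nearly normal on flat plates, though upright growth with a dark-to-light shift exposes damaged roots, for reasons unknown.

A quick pulse would be my flat plate, and could falsely acquit caveolae. In mouse fibroblasts, their loss can cause lysosomal missorting after sustained loading but go unseen at 15 minutes, probably because faster routes dominate early. Other groups' results are mixed, so I need to check whether muscle behaves this way.

I'll give 5 µM probe for 3 hours at 37 °C, chase for 1 hour and quantify LysoTracker overlap, then vary concentration and time independently. A 15-minute uptake will be the control, where I expect all three lines to agree.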